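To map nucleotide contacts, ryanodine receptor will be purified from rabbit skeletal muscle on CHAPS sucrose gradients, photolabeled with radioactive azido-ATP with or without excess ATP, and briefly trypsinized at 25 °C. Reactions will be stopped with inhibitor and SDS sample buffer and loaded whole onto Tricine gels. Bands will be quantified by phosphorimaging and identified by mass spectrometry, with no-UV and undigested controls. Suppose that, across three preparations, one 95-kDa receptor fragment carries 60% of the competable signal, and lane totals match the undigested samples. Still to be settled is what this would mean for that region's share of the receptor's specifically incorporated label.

A fragment's share of the signal on a gel represents its share of incorporated label only if digestion has not removed label from the count. Trypsin could release small labeled peptides that are washed away or run off, making a surviving fragment look dominant. Here the reactions are loaded whole, Tricine gels retain small peptides, and lane totals match the undigested samples. Appreciable loss, whether through proteolysis or breakdown of the adduct during digestion, would have lowered those totals, so the denominator is intact.

Ownership of the band also matters, because skeletal muscle preparations can contain the calcium pump and glycogen phosphorylase, both nucleotide-binding proteins that migrate near this size. The sucrose gradient separates the very large receptor tetramer from most such material, mass spectrometry assigns the fragment to the receptor, and a labeled contaminant of that size would already be visible in the undigested lane. Nonspecific attachment is likewise accounted for, since only ATP-competable signal is counted and the no-UV control exposes labeling that does not depend on photolysis.

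Brief digestion could leave some of the same sequence in larger precursors or cut it into smaller products. That would place part of the region's label among the remaining 40%, so it could raise the true share but would not undermine the majority already assigned. Selective resistance to trypsin cannot inflate the figure either, because labeling precedes cleavage and label from more fragile regions is still counted. Agreement across three preparations makes a chance digestion pattern unlikely.

The result can thus be read directly, and with good confidence: the region represented by the 95-kDa fragment carries about 60% of the receptor's specifically incorporated label, or somewhat more if overlapping fragments contribute. Because this is a statement about where covalent label resides, it requires no assumption that different sites crosslink with equal efficiency. The region will be reported as the principal location of specific photolabeling, and the planned controls are sufficient to support that assignment.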